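When a reagent acts on two processes feeding one measurement, subtraction assigns both effects to the process on the label.

Cell biologists measure cellular recycling by blocking breakdown and counting the fluorescent spots that accumulate. Long treatments alter counts even in mutants that cannot recycle, possibly by disturbing other processes, so those mutants make a revealing control.

Similarly, the zinc chelator TPEN also captures copper. Adding zinc prevents both actions, so this customary control passes whichever metal matters. In both fields, a convincing test has to separate the intended action from its neighbour.

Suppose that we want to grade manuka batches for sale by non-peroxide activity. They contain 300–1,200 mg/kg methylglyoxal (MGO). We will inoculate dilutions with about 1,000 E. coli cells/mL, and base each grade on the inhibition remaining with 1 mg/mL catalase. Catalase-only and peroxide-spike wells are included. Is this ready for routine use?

Our spike resembles the zinc control: it passes whether or not the reagent is selective. We lack the counterpart of the mutant, a sample without the intended target. This matters because catalase can partly relieve inhibition by MGO alone, so peroxide may be overcredited and batches undergraded. Add these steps first.

1. Make artificial honey matched to each batch's MGO.
2. Dilute real and artificial honeys identically across 1–32% w/v, with and without catalase.
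3. Read for 24 hours, as low doses mainly lengthen lag. Time each well to 10% of the untreated maximum density, and subtract the corresponding broth time.
4. Report non-peroxide delay as lying roughly between the honey's delay with catalase and that value plus the artificial honey's rescue, marking this adjustment as unvalidated.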